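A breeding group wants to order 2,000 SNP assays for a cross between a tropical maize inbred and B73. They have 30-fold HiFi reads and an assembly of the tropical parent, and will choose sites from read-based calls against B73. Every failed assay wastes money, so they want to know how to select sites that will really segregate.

The usual choice is Winnowmap2 with mapping-quality and region filters, but none of these establishes where a read originated.

Suppose the tropical parent carries a repeat copy that B73 lacks. Its reads have no correct destination. If one related copy fits best, they align there confidently, and differences between the copies become apparent SNPs. With T true calls and M such artifacts, precision is at most T/(T+M). Additional depth pushes more artifacts past the calling threshold, so in maize about half the candidates can be false.

It follows that removing those reads should restore precision. Align the assembly to B73 to obtain truth variants and one-to-one regions. Simulate 10-fold and 30-fold reads, retain those originating mostly in these regions, and compare calls before and after filtering. Recovery implicates mismapping, though recall may fall.

Call candidates with minimap2, expecting lower F1 from Winnowmap2 despite their parity in humans. That ranking has limited support, so score both. Order assays only at one-to-one sites where the assembly confirms the allele.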